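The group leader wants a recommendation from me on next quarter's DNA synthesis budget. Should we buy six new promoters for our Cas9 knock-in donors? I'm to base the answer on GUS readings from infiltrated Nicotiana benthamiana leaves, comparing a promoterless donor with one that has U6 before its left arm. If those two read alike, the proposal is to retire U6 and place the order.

That purchase depends on a fair verdict on U6, and one placement can't supply it. At NbPGK in infiltrated leaves, left-end U6 gives no detectable gain, while right-end U6 lifts the signal about fourfold. I could end up paying to replace a promoter that only needed moving, and other promoter classes are untested for this purpose.

So I need three donors: promoterless, left U6 facing forward and right U6 facing in reverse. They'll share 1-kb arms, in-frame GUS with an intron, flanking release sites and the same Cas9 and guide vector. I'll infiltrate them side by side, pool three leaves per plant after two days, and normalize to the promoterless donor across three independent experiments.

For a target other than NbPGK, the right end is still my leading candidate, and I'll run each donor without nuclease in case unintegrated DNA adds signal.

My recommendation is to hold the six-promoter order and fund one extra construct. I expect right-end U6 to give the largest nuclease-dependent gain, and on that result we'll adopt it.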